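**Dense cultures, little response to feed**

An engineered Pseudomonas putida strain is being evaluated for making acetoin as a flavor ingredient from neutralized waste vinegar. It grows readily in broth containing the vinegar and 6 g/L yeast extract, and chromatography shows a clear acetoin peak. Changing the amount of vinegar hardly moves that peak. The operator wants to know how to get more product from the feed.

This pattern can arise when yeast extract feeds both growth and production while acetate contributes little product. Subtracting a vinegar-free control diagnoses that condition but leaves conversion just as poor.

Try replacing the extract with buffered minerals, vitamins and about 0.9 g/L aspartate, given once at inoculation. This remedy comes from E. coli W, where a host without ldhA and adhE is preferable even aerobically. Neither choice is established for Pseudomonas, so test several aspartate doses, including zero, with and without vinegar. Keep the lowest that preserves net acetoin production.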